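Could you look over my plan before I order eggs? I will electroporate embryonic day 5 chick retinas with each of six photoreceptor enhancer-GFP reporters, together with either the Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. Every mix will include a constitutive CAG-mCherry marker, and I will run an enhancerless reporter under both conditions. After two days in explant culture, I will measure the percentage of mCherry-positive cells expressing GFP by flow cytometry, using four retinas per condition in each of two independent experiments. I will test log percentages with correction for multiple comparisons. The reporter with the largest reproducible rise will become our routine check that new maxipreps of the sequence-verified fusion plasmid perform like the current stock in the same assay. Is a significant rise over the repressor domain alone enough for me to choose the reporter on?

A rise in GFP from a repressor fusion is most likely indirect. The fusion might silence another repressor, or push progenitors away from cone and horizontal cell fates towards cells that use your enhancer. Since you are counting positive cells, you could not separate a change in fate from a change in enhancer activity. That would matter if you were claiming that Onecut1 normally regulates the enhancer, but an indirect response can report perfectly well on whether a maxiprep works.

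The same goes for the limits of your control. The Engrailed domain alone does not bind DNA, so it cannot tell you whether the fusion acts at normal Onecut1 sites or at extra ones reached through overexpression. Either activity still depends on delivering and expressing the fusion plasmid, which is what you want to check. The free domain could also affect a reporter by tying up corepressors, but both arms contain that domain, so I would expect much of that effect to be shared. Your eventual benchmark is also the current fusion stock in the same assay, and sequencing has already settled the construct's identity.

What could really mislead you is a difference in electroporation or a response from the reporter backbone. Scoring within the mCherry population deals with much of the first, and the enhancerless reporter under both conditions should reveal the second. Picking the best of six will probably flatter the winner's effect a little, but correcting for multiple comparisons and requiring the rise in two independent experiments make a pure fluke unlikely. Four retinas per condition each time could miss a subtle response, though a subtle response would make a poor routine check anyway. Log percentages suit a comparison in which you care about fold change.

So yes, for this purpose I am fairly confident that a significant rise over the repressor domain alone is enough, given that you are already selecting for size and reproducibility. Order the eggs and run it as planned.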